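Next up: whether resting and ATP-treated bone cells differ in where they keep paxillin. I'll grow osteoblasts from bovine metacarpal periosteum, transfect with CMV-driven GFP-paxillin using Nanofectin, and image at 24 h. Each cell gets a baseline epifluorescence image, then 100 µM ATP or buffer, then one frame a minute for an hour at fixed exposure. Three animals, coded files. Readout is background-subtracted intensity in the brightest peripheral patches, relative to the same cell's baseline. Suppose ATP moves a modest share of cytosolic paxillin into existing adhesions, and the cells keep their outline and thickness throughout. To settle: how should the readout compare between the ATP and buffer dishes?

Let's start with what a pixel over an adhesion collects. In epifluorescence we get the GFP-paxillin bound at the adhesion plus the cytosolic GFP-paxillin in the column above it. Moving molecules between those pools leaves the whole-cell total unchanged, so we should ask whether the cytosolic loss could cancel the local gain. For that to happen, the recruited protein would have to come almost entirely from the column directly overhead. In fact, paxillin diffuses through the cell, the periphery is thin, and adhesions cover a small part of the footprint. We are collecting protein from a large volume into small patches, so the gain should comfortably win. Since outline and thickness stay constant, changes in path length won't confuse us.

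Next we might worry about CMV-driven expression. A large cytosolic excess adds haze to the baseline and shrinks the fractional increase, and very bright cells could saturate the camera. But we have supposed that recruitment happens, so haze reduces the size of the effect without reversing it. Choosing moderately expressing cells and leaving headroom in the exposure handles this.

Then we have about sixty exposures, which will cause some bleaching. Both dishes receive the same illumination, and paxillin exchanges between adhesions and cytosol quickly relative to the hour, so the fractional loss should be similar. Bleaching could pull both curves downward, but it would have to be substantially greater with ATP to erase the difference, and we have no reason to expect that.

So we expect the baseline-normalised patch intensity to be higher with ATP than with buffer. Buffer cells should stay near 1 or drift slightly down, while ATP cells should rise above that curve for as long as the recruitment lasts. We should read the effect as the gap between the curves at matched times, remembering that its size is not the fraction of cellular paxillin that moved.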